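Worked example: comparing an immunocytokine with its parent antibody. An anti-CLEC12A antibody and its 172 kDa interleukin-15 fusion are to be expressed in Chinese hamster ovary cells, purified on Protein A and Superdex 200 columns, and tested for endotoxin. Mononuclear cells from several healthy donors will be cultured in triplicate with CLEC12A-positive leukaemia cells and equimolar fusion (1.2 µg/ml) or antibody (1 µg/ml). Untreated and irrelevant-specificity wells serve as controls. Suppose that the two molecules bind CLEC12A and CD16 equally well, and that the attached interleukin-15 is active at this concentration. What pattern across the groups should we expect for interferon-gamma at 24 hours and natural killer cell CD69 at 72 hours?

First we check the doses. The fusion at 1.2 µg/ml and 172 kDa is about 7 nM, and the antibody at 1 µg/ml and 150 kDa is about 6.7 nM. With binding equal, the meaningful difference is IL-15.

Could we run out of protein? We have roughly four trillion molecules per ml. Even a million cells per ml with 100,000 sites each would bind only about 2.5% of that. Internalisation and cytokine consumption will remove more, but they would need dozens of complete rounds to exhaust the supply, so depletion is unlikely to erase the difference.

Could impurities imitate IL-15? Aggregates can cross-link CD16, and endotoxin can drive interferon-gamma through monocytes. However, Protein A removes most host protein, size exclusion removes most aggregates and fragments, and we test for endotoxin. A rough 1% residual aggregate would be only 12 ng/ml, competing with target cells already densely coated in Fc and with nanomolar active cytokine. That is too little to be a likely explanation.

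Then we consider timing and saturation. CD16 signalling induces interferon-gamma and CD69 within hours, so 24 hours suits the accumulated cytokine. By 72 hours, antibody-driven activation tends to wane as CD16 is shed and targets are cleared, whereas IL-15 sustains it. The CD69-positive percentage may approach its ceiling, so we should read intensity too.

We therefore expect the fusion to be highest on both readouts, the parent antibody intermediate, and untreated and irrelevant-antibody wells lowest. The antibody's interferon-gamma rise may be small, because IL-15 strongly amplifies the CD16 response. If our irrelevant control also carries IL-15, it may rise above baseline, especially for CD69, but should trail the targeted fusion. Donors will differ in magnitude more than in ranking.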